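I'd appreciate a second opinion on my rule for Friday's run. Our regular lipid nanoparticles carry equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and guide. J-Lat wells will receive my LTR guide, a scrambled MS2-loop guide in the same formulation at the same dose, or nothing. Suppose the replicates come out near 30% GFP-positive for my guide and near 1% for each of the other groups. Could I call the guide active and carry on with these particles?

Yes. Excess MPH can activate the J-Lat reporter without a targeting guide, which makes an equal-mass mix risky to interpret when untreated cells are the only comparison. Your scrambled wells, however, would contain just as much MPH and still sit at baseline. The increase would therefore depend on your guide.

Lowering MPH is the first response when a scrambled guide raises GFP. With the readings you describe, it would have no background to remove and could cost potency. Report the guide as active and keep your regular formulation.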